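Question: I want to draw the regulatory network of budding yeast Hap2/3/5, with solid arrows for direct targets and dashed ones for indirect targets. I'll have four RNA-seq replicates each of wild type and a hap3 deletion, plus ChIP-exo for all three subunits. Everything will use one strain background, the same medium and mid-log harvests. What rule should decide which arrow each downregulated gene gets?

Best answer: Most people would first ask whether binding and expression were measured under different conditions, but your matched cultures take care of that.

I would look instead at having three measurements made on one principle. Repeating a method reduces noise but preserves its blind spots, so confidence grows faster than the evidence. In exercise physiology, optical readings of muscle oxygen at two detector spacings can agree while both probably understate the change, since each samples the overlying fat.

Each of your subunit maps has to pass through crosslinking and immunoprecipitation. For this complex, expect about a third of occupied sites to be absent from all three. They cluster from 200 bp upstream to 100 bp downstream of the transcription start, possibly because initiation machinery obstructs the crosslinks or antibodies. A rule based on peaks alone would give many direct targets dashed arrows.

Begin with a CCAAT scan of every responsive promoter, including that downstream stretch. Draw solid arrows for promoter peaks over motifs, discounting diffuse signal in gene bodies, and dashed arrows for genes with neither peak nor motif. Give genes with a proximal motif but no peak their own symbol, meaning "possibly direct, binding unconfirmed". Look for them in another good ChIP dataset, but don't demote them if it is negative too. They stay candidates until you mutate the motif or try UV footprinting. For the latter, compare replicated pyrimidine dimer maps from irradiated cells and naked DNA, and check that each footprint disappears in your deletion strain.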